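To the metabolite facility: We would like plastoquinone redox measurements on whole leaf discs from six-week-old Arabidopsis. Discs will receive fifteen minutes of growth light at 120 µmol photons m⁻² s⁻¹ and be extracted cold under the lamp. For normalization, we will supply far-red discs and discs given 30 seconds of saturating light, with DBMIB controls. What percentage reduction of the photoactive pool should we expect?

We can't promise a range, partly because your samples spend thirty times longer in the light than your upper standard. Such scaling assumes that the responsive pool keeps the same size. Where material can move in and out of storage, more of it may take part as time passes.

Leaves hold much of their plastoquinone in plastoglobules, and we will extract that too. If it becomes reduced during your treatment, the percentage will overstate reduction in the thylakoids.

In Chlamydomonas, a DBMIB-confirmed 30-second reference reduces about half the total, yet five minutes of moderate light can reduce about two-thirds, probably through exchange with stores. Leaves may behave differently, so for your discs this is only a suspicion.

Please add growth-light discs at 30 seconds and five minutes, and we will track total plastoquinone per leaf area across the series. A climb past your reference would show that it is no ceiling, although staying below it wouldn't exclude exchange. We will report the reduced fraction of total plastoquinone first, measured against an aliquot treated with 5 mM NaBH₄. Both references will follow, and then your percentage as an uncapped index.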